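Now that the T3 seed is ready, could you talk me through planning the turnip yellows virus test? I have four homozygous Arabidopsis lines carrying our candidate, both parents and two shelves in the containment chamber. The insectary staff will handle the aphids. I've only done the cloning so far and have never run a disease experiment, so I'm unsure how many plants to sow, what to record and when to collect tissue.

I'd sow for 16 inoculated and eight control plants per genotype, which is 144 in total, plus 20% spare. Plan around measuring virus, because TuYV often causes few symptoms in Arabidopsis. Add null segregants or an empty vector line if you have them.

Stratify for three days, then grow singly at about 21 C with 10 hour days to delay bolting. Put half of every genotype and treatment on each shelf, randomised and coded. At three to four weeks, ask the insectary for about ten viruliferous Myzus persicae per plant for two to three days. Controls get virus free aphids, caged separately, and all plants get the same insecticide afterwards.

Record aphid survival before removal, then photograph weekly and note reddening, rosette size and bolting. Sample three weeks after inoculation, and again at five to catch delayed infection. Take equal weights from leaves of matching age that grew after the aphids were removed, including midrib because the virus lives in the phloem. Keep plants separate and freeze a duplicate at minus 80 C.

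ELISA is the economical test, with RT-qPCR for borderline samples. Compare the proportion infected and virus level with the susceptible parent, of which at least 80% should be infected. Look for a reduction in several lines, and repeat once. Book the aphids before sowing, and ideally rehearse on the parents.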